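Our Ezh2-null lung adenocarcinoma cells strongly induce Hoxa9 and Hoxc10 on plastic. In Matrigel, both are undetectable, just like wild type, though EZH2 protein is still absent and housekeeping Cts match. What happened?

This is most likely a real effect of culture context. In mouse Kras/p53 lung adenocarcinoma, Ezh2 loss derepresses Hox genes on plastic, but they stay silent in tumoroids and tumors. I'd consider three explanations, in this order.

1. The Hox promoters are still repressed. Null tumoroids lose most H3K27me3 but keep it at Hox and other master-regulator promoters. Check both genes in both formats by CUT&RUN or ChIP-qPCR, which can detect residual marking that a western misses. Slower division in 3D may let EZH1 maintain these sites, but that is unproven. Restored expression after about a week with a dual EZH1/2 inhibitor such as valemetostat would support it.
2. The matrix or medium has changed the activating signals that Hox genes need. Split one culture onto plastic, onto thin Matrigel coating and into domes, all in identical medium, and measure at about five days. Then return some 3D cells to plastic. Expression that comes back within days argues for reversible regulation over selection of a subpopulation.
3. Low RNA input or matrix carryover is hiding scarce transcripts. Matching housekeeping Cts make this unlikely, but you can check by mixing RNA from plastic-grown null cells into the 3D RNA before reverse transcription. If the signal is suppressed, repurify on a column.

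I'd start with global H3K27me3 to confirm functional loss in 3D, plus qPCR for Foxp2, a lung lineage gene that loses the mark and should rise. Report both Hox genes as undetected in 3D, without fold changes, and check tumor tissue before treating either as an in vivo target.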